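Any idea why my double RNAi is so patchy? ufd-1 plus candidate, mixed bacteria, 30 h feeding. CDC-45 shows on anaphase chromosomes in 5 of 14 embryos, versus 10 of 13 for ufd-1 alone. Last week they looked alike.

Most likely the ufd-1 knockdown is borderline because the second strain dilutes it. CDC-45 only persists once UFD-1 is well depleted, so small changes in culture density, plate age or worm stage can shift the result between weeks. If your ufd-1 alone was undiluted, the control you need is ufd-1 mixed 1:1 with empty vector.

Sampling noise is also plausible, as 5 of 14 versus 10 of 13 gives a Fisher's p of about 0.05. The third possibility is that the candidate really reduces CMG on mitotic chromatin and was better depleted this week.

I'd run undiluted ufd-1, ufd-1 plus empty vector and ufd-1 plus candidate side by side. Grow fresh cultures separately, match their ODs, mix just before seeding on fresh 1 mM IPTG plates, and feed synchronised L4s at a fixed temperature. Score about 20 embryos per condition blind, at the same division, on each of three days. Measure intensity too, and record the mothers, since negatives clustering by worm suggest uneven RNAi.

If both mixtures drop, it's dilution, so put both fragments in one L4440 plasmid or co-inject the dsRNAs. If only the candidate mixture drops, check that an irrelevant dsRNA doesn't do the same. Even a real drop needn't mean failed assembly, because failed helicase activation can look identical in mitosis. To separate them, deplete the candidate alone and film the female pronucleus from the end of meiosis II. Either defect delays decondensation, but GINS stays off the condensed chromosomes if assembly fails and persists there with CDC-45 if activation fails.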